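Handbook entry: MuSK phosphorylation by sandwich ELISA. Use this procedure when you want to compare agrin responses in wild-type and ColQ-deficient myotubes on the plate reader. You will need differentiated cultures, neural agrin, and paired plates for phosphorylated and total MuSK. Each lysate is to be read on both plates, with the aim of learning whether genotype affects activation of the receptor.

1. Reserve unstimulated dishes of each genotype, since activation can internalize MuSK.
2. Label them intact with membrane-impermeable biotin, lyse, capture on streptavidin and blot MuSK against transferrin receptor. Lysate ELISAs include internal receptor that agrin cannot reach, and ColQ-deficient myotubes expose roughly 40% less despite normal totals.
3. Scale everything to wild type, confirm equal totals, and divide phospho/total by surface MuSK. Without ColQ, this indirect index is substantially raised although phospho/total looks normal.
4. Report the ratio, surface level and index together, so readers see both overall and per-receptor phosphorylation.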